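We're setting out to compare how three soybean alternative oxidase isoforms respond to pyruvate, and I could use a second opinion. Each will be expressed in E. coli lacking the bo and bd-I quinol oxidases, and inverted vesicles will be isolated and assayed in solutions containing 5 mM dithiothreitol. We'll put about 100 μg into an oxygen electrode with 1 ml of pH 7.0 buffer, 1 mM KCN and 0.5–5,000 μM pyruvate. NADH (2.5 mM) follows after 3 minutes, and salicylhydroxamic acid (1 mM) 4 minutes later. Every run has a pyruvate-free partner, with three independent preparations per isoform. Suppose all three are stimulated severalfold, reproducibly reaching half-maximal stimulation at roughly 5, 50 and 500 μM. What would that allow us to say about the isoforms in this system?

You could say that pyruvate activates all three isoforms, with apparent sensitivities spanning about a hundredfold in these membranes. The 5 μM isoform is the most sensitive and the 500 μM isoform the least.

Oxidation to disulfide-linked dimers would matter if it persisted, because it blocks the cysteine through which pyruvate acts. However, 5 mM dithiothreitol throughout isolation and assay should keep that cysteine reduced, and severalfold stimulation confirms that responsive enzyme is present. Any residual inactive fraction would lower the rate without appreciably shifting the half-maximal concentration. Your pyruvate-free partners also account for differing amounts of enzyme, so reproducible tenfold steps support a real difference between the isoforms.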